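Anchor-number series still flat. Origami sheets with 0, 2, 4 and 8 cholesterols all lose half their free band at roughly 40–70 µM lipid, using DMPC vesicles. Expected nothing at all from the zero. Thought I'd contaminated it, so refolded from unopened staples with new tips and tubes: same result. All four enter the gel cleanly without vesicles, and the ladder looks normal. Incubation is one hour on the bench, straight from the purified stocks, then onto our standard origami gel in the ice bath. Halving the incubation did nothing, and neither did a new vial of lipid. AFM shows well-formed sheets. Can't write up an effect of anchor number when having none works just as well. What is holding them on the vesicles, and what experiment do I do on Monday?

Most likely it's magnesium, which binds DNA to PC especially well in the gel phase. DMPC melts near 24 °C, so your bench is borderline and your ice bath is well below. Binding could even arise in the wells, where added NaCl disperses, so remove magnesium throughout.

On Monday, titrate the zero and eight-anchor sheets:

- Compare DMPC with DOPC or POPC, which stay fluid on ice.
- Test each in your current conditions and with sheets spin-filtered into 50 mM HEPES, 500 mM NaCl, pH 7.6. Make vesicles in the matching buffer and include lipid-free controls.
- For the NaCl samples, use magnesium-free 0.5× TAE for gel and running buffer, on ice.

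Not all origami tolerates this, so check by AFM. If the sheets deteriorate, try more NaCl, then the least magnesium that preserves them.

Wherever the zero stays free and the eight binds, rerun the series. If you only have DMPC and the zero still binds, incubate and run at 30 °C, rechecking stability. If background persists, try flotation in the NaCl buffer.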